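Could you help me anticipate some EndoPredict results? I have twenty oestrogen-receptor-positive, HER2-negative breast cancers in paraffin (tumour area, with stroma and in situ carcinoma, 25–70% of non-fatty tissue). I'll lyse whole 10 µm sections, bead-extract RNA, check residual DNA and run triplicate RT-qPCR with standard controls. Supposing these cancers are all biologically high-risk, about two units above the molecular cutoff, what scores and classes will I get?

EndoPredict measures eight proliferation and hormone-signalling genes against three reference genes, combining them into an EP score from 0 to 15, with high risk starting at 5. Normalisation removes differences in RNA input, so what counts is the proportion of RNA coming from each tissue.

Could the surrounding tissue pull your scores below the cutoff? It would have to supply much of the RNA, and it usually supplies far less than its area suggests. Fat and fibrous breast tissue contain few cells, whereas carcinoma is densely cellular and RNA-rich. The assay is also designed for tumour with its stroma. Your lowest samples are just under the usual 30% tumour specification, but even there I would expect a shift of roughly a few tenths of a unit, well short of your two-unit margin.

Expect EP scores of about 7, mostly within roughly 6 to 8, with all twenty classed as molecular high risk. Whole sections should serve you well. If you also report EPclin, that adds tumour size and nodal status and has its own cutoff of about 3.3.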